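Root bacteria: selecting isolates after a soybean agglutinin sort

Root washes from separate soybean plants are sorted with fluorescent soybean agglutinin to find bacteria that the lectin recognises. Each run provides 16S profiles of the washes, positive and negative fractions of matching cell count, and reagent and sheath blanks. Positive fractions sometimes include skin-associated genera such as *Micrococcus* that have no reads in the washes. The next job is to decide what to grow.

1. Set aside, unscored, variants absent from washes but recurring in positive fractions across plants. Their enrichment cannot be calculated, yet discarding them could lose rare binders that sorting concentrated.
2. Downgrade those reaching similar levels in blanks or negative fractions, because reagent DNA recurs too.
3. Grow the remainder alongside your top scorers, including skin organisms. Cells introduced by handling can still bind.
4. Stain each pure culture with and without competing GalNAc, since only blockable staining counts.
5. Seek independent evidence, such as qPCR on the original washes, before calling these binders root residents.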